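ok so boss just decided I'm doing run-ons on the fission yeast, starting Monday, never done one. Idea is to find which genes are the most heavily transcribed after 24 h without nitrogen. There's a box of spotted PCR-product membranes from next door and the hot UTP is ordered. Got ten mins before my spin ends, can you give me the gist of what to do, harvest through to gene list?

You let engaged polymerases extend in hot UTP, then hybridize that RNA. Check today that the membranes are pombe, get the probe coordinates, and start starvation Sunday for a Monday pilot, since starved cells label weakly.

1. Harvest about 5 × 10^8 cells, plus a growing control. Wash in cold water.
2. Permeabilize in 0.5% sarkosyl for 20 minutes on ice, spin and drain thoroughly.
3. Label for 5 minutes at 30°C in 300 µl of 20 mM Tris pH 7.7, 200 mM KCl, 30 mM MgCl2, 2 mM DTT, 0.5 mM each ATP, CTP and GTP, and 150 µCi UTP.
4. Extract with hot acid phenol and beads, remove free label, and count.
5. Prehybridize, hybridize for about 40 hours at 65°C, wash down to 0.2× SSC with 0.1% SDS, and phosphorimage without saturating spots.
6. Strip, hybridize labeled genomic DNA, and divide the background-subtracted run-on values by the genomic ones.
7. Plot log ratios against gene length, treating whole-ORF and partial probes separately. Short genes can come out inflated even after that division, though your pombe membranes may differ. If there's a trend, fit lowess length curves to z-scored log run-on and genome-wide Pol II ChIP from starved cells, and subtract the gap (run-on minus ChIP) from your run-on scores. Without ChIP, subtract the run-on curve alone and keep the uncorrected list too, since some trend may be real.
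8. Rank across three cultures and check top hits by Pol II ChIP-qPCR.

Ask next door to supervise your first hot run, and confirm your radiation clearance before Monday.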